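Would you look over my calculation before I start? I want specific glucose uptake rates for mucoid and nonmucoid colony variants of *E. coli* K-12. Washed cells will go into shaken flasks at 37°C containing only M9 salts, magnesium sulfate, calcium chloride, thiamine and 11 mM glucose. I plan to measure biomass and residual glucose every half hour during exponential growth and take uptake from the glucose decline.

A quick calculation from glucose alone comes out too high when bacteria oxidize the sugar and leave the product in the broth. That happens with *Burkholderia pseudomallei* in shaken RPMI containing citrate, where gluconate temporarily holds around 30–90% of the added glucose. There, you would track both compounds in each variant and use the decrease in their molar total.

Your recipe rules that route out. The periplasmic glucose dehydrogenase of *E. coli* K-12 needs the cofactor pyrroloquinoline quinone, or PQQ. The strain cannot make it, and your medium supplies none. The enzyme is therefore inactive in both variants, and glucose leaves the medium by entering the cells.

For each flask, obtain the specific growth rate from the slope of the natural logarithm of biomass against time. Over the same exponential interval, plot glucose in mmol/L against dry biomass in g/L. Multiply the magnitude of that slope by the growth rate to get uptake in mmol per gram per hour.

Go ahead with glucose and biomass measurements as planned.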